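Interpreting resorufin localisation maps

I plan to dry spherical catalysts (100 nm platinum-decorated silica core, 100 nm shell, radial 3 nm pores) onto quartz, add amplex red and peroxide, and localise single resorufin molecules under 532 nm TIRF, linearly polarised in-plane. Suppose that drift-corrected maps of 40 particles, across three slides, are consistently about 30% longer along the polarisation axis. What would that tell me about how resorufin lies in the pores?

Resorufin absorbs most strongly when its long axis, which carries the transition dipole, is parallel to the electric field. If molecules lie along radial pores, those at the two ends of the particle along the polarisation axis are preferentially excited, stretching the map in that direction. Molecules lying across the pores would stretch it perpendicular to the polarisation, while freely tumbling ones would give a round map. As a rough guide, perfect radial alignment with detection proportional to excitation gives a width ratio of about 1.7, so your 1.3 is reasonable for partial alignment with some localisation blur.

Irregular shapes or patchy platinum could elongate individual maps. However, spheres dried onto quartz have no reason to orient those irregularities along your polarisation axis, so these effects should average out over 40 particles on three slides.

Imaging distortion deserves more thought because it would share a direction across slides. Your roughly 300 nm particles should give maps with a standard deviation near 70 nm per axis. Stretching that by 30% would require an extra error of roughly 55 to 60 nm along just one axis. Typical localisation errors are around 10 to 30 nm, and their directional differences are smaller, so residual drift or modest astigmatism is unlikely to suffice. Silica also has too little refractive contrast with water to reshape the excitation field strongly. Rotating the polarisation by 90° in the sample plane, which in TIRF means changing the beam's azimuth, would be a useful confirmation, as the elongation should follow it.

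Your maps would indicate that the detected resorufin lies preferentially with its long axis along the radial pores, and that its rotation is restricted enough to preserve that preference over an exposure. The 30% does not by itself give a tilt angle or aligned fraction, since those also depend on wobble, detection threshold and localisation precision.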